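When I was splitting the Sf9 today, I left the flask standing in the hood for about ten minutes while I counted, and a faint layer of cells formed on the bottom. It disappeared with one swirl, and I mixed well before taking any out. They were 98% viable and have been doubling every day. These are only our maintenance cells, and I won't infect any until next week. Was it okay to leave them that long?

Yes, that was fine. Sf9 cells start settling within minutes once the shaking stops, and ten minutes at room temperature won't harm them. A faint layer that disappears with one swirl is just what you'd expect, and because you mixed before taking any out, your split should be at the intended density.

With 98% viability and daily doubling, your culture is in good shape. Keep to your usual schedule and infect next week as planned.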